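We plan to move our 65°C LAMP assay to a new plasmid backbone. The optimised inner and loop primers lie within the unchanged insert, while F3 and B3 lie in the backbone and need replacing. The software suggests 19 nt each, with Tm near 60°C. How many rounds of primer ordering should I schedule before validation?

That depends on whether the calculated Tm describes what these sequences actually do. The calculation assumes two separate strands, and probably undervalues pairing within a single molecule. This may be why the fold-back segments of LAMP, F1c and B1c, often work faster or more cleanly at 12-17 nt than at their conventional length, and merit a screen.

Your stems, however, are already settled. F3 and B3 bind the template from solution and form no stem, so the two-strand model is the appropriate one.

Schedule one order, at the suggested lengths. Make the ordinary checks for specificity and for dimers with the existing primers, then go straight to your usual negative controls and dilution series on the new plasmid.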